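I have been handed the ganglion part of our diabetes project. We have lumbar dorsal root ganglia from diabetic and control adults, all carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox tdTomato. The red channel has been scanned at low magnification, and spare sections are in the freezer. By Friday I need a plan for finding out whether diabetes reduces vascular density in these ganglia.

Ordinarily I would threshold tdTomato and call the red area vessels, but here I would probably be measuring mostly neurons. This strain also recombines in nearly all dorsal root and nodose ganglion neurons, while sparing sympathetic stellate neurons. The promoter is probably active briefly in the embryonic sensory lineage. Excision is permanent, so finding no Cdh5 in adult neurons would not reassure me. Neuronal shrinkage could look like vessel loss.

The evidence comes from few mice and one Rosa26 allele, so I should check our cross. I will stain sections from several untreated adults for NeuN and CD31, then divide red NeuN-positive cells by all NeuN-positive cells. Vessels will be my internal positive control, and reporter-negative littermates will show the autofluorescence.

Could I just erase the big round cell bodies? That would probably leave red axons posing as capillaries. I will measure CD31-positive tubes per unit of ganglion area instead. For future breeding, I will suggest Tie2-Cre (JAX 008863), which spares these neurons, although it too labels blood lineages.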